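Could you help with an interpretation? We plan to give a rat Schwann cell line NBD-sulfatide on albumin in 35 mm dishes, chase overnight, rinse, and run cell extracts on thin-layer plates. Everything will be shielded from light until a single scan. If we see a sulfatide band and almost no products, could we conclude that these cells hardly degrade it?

Bleaching is the usual fear with NBD, but your light protection makes it an unlikely explanation.

The difficulty is that you discard part of the system before making a claim about all of it. When the discarded part is rich in whatever has changed, the remainder looks unchanged. Geneticists see this on dropping genome positions with missing readings: variable positions drop out most often, and the population appears too uniform.

Your overnight medium could be hiding change in that way. Human fibroblasts export most of their fluorescent sulfatide products, and mouse astrocytoma cells also release them into the medium. I can only suspect it of Schwann cells, but if so, active cells could give exactly the plate you describe.

Measure products in the chase medium before concluding anything. Concentrate it on C18, elute with chloroform/methanol (1:1), and run it beside the matching cell extract, with galactosylceramide and fatty acid standards. That should show where any products end up.

Also try delivering this anionic lipid like DNA. Per dish, dissolve 5 nmol in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and load for 6 hours. Uptake in the astrocytoma line is three to four times that with albumin. The gain in yours is unknown, so pilot both carriers, comparing viability and cell-associated sulfatide per milligram of protein.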